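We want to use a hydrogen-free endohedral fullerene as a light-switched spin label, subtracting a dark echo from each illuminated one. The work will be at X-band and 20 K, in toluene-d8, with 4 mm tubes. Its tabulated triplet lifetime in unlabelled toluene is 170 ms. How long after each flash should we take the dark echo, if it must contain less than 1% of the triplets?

Your definition of "dark" rests on a slow decay staying the same in new surroundings. Because competing decay rates add, a host effect too weak to notice in a short-lived state can control a good part of a long-lived one's fate.

Your label decays at about 6 s⁻¹, of which ordinary toluene may contribute over 1 s⁻¹, probably through its C–H vibrations. The tabulated value suggests waiting 0.8 s, but in your glass about 3% could remain by then, and you would subtract real signal as background.

Even a label with no hydrogens can stay excited longer when only its solvent is deuterated. Allow a factor of 1.3 to 1.4, which is just a rough planning figure, and pencil in 1.2 s. Then scan the echo out to 1.5 s in the actual sample, flashing at 0.4 Hz. Fit the slow absorptive tail, checking that spin polarization dies away much earlier, and place the dark echo five measured lifetimes after the flash.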